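Dear student,

Glance at the expected position on a blot of colon cells, and you might declare the protein claudin-23 absent. It can be sitting much higher up, at several times its nominal size, probably in assemblies that the detergent failed to separate. Anyone accepting only the standard position will overlook it.

A similar mistake makes bacterial communities look impoverished. Sequence types below some abundance are discarded, with the limit chosen to tidy up an artificial mixture of plentiful species. Natural communities have many scarce members, and out they go. Each time, a convenient reference has been allowed to define what counts as real.

That brings me to your plan.

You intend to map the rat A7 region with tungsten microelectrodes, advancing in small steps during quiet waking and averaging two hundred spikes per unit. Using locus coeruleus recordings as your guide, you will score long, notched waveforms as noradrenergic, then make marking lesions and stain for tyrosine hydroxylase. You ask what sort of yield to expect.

You too are asking one reference to speak for a different population. Your duration limit resembles the expected band position, and the locus coeruleus is your tidy mixture. I suspect that you will find few cells, all reassuringly classic, and conclude that active noradrenergic neurons are scarcer than they are. Through glass electrodes, putative noradrenergic A7 spikes frequently lack the notch and are not reliably longer than others. I can't promise that tungsten gives the same shapes.

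So keep the rejects, and ask of every unit whether its trough is late in proportion to its first phase. Filter at 0.3–3 kHz and put the main peak upward. Measure from onset to the next baseline crossing (D2) and to the trough (D3). With glass, D3/D2 above about 1.7 makes a candidate. Set your own boundary at the gap in your histogram, if there is one, and report as putative noradrenergic those candidates whose lesions lie among stained neurons.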